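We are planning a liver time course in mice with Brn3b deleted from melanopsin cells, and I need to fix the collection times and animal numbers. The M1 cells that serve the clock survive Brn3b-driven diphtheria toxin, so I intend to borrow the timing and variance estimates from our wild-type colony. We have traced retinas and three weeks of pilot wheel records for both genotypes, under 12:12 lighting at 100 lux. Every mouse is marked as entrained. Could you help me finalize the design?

Borrowing wild-type estimates could leave you short of animals and make scattered timing among mice look like a weak liver rhythm. M1 cells that survive ablation can still contain enough Brn3b to need it. Deletion can shrink them, as it does their higher-expressing relatives, and loosen entrainment without abolishing it.

First, rescore the last eight days of your wheel records. For each mouse, obtain the chi-square periodogram peak, light-phase counts divided by total counts, and the mean and standard deviation of activity onset. Expect mutants to have lower peaks, proportionally more daytime running, and earlier, more scattered onsets, even with ordinary periods and totals.

Use that spread to plan a small liver pilot, then calculate animal numbers from the mutants' own variance, since existing evidence is too thin to supply it. Sample around the clock and log each collection against both lights-off and that animal's recent onsets.

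In the retinas, check traced cells for Brn3b mRNA, number and size in matched regions. Because every melanopsin subtype loses the gene, you cannot assign a liver phenotype to M1 alone.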